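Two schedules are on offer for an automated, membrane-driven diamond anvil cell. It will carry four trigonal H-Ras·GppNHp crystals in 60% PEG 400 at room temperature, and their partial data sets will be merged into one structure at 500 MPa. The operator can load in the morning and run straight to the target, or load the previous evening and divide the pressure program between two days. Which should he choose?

Merged data require diffracting crystals. All four share one chamber, and hence one pressure history, so their number cannot compensate for a damaging ramp.

In this medium, these crystals lose diffraction when driven continuously past 300 MPa. The morning program does exactly that. An overnight stop near 200 MPa permits good diffraction at 500 MPa, although the mechanism is unresolved. Only the evening loading leaves room for that stop.

It follows that he should take two days, programming about 200 MPa for the night and the remaining climb for the morning.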